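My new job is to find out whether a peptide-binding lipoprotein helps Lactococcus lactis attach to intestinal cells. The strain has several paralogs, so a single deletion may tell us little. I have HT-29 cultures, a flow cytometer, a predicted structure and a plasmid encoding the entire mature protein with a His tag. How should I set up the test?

I could flood the cells with purified protein and look for lost adhesion. But I would be using a molecule that normally sits on one partner to cover the other, and it may still stick to both. Anything with two such contacts can act as glue, and adding more may just supply more glue.

Here, protein bound to HT-29 cells could capture extra lactococci. My count would be those captured minus those displaced, and I might reject a true adhesin because the number failed to drop. A full-length Lactobacillus adhesin can increase attachment tenfold or more this way. I don't know that ours will, so I'll check before choosing a competitor.

I'll stain host cells and intact bacteria separately with the tagged protein, including antibody-only controls. If only the host cells stain, the existing construct will do. If both stain, I'll use the structure to remove the N-terminal region and express just the ligand-binding domain, moving the boundary until host binding remains and bacterial binding is at background.

Then I'll add bacteria for an hour with the fragment, the full-length protein or an irrelevant protein, starting at 0.1–10 µg/ml. I'll judge competition from the fragment, and use the full-length wells to see whether bridging would have reversed my answer.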